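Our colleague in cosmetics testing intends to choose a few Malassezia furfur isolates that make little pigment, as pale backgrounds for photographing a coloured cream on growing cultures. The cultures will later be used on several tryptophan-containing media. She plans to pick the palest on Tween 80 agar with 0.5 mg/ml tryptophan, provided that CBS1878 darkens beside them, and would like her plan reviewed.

Her pale choices could turn brown when the medium changes. CBS14141 does exactly that, appearing weak on plain Tween 80 agar at this dose but browning dose-dependently on peptone-free modified Dixon or minimal agar. CBS1878 darkens on all three and offers no protection against the mistake.

She should compare candidates on either of the latter media with 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, reading them against their own tryptophan-free plates on days 4 and 8. Paleness on Tween 80 alone leaves a candidate unclassified, so approve the plan with the medium changed.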